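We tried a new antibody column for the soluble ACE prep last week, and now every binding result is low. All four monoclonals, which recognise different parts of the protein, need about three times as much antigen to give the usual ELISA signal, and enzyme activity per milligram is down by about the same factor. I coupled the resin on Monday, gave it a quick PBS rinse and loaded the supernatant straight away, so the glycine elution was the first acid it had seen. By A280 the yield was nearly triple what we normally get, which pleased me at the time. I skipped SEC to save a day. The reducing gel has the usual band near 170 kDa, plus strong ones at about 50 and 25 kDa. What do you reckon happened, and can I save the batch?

Your prep is almost certainly contaminated with antibody from the column. The 50 and 25 kDa bands fit IgG heavy and light chains, and that first acid exposure would have released anything not covalently attached. If two thirds of the protein is IgG, you have your normal yield of active ACE.

To save it, pass the neutralised pool through Protein G (or Protein A, if the isotype suits) and keep the flow-through. Capture antibody may take bound ACE with it, so try an aliquot first, checking activity recovery and a gel. If losses are heavy, try lisinopril affinity resin. SEC won't resolve ACE well from 150 kDa IgG.

Before reusing the column, run three glycine and neutral buffer cycles, or until the blank eluate is protein-free. If shedding persists, recouple in amine-free buffer.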